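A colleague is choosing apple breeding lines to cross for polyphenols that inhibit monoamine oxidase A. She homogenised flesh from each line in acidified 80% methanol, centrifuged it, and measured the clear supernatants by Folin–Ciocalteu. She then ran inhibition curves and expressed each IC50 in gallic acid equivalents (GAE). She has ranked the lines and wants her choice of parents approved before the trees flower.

The ranking cannot yet support that choice. Clear methanolic apple extracts can retain substantial thaumatin-like protein, and the isolated protein fraction itself inhibits monoamine oxidase A. A line could rank highly partly because of its protein.

She should run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE beside sample buffer alone, looking for a Coomassie band near 33 kDa. Extracts containing protein should go through non-denaturing gel filtration on Superdex 75. Protein elutes around 0.6 column volumes, but polyphenols stick, so she must collect past 1.3 volumes, release the remainder with 1 mL of 1 M NaOH, and neutralise it promptly.

After confirming that the polyphenol pools lack the band, she should remeasure their GAE and assay them alongside the crude extract and protein fraction, using matched buffer blanks. The parents should be chosen on the activity of those pools. A calculated correction is unreliable because the effects may not add. The evidence covers only one cultivar in vitro, so each line needs its own lane on the gel.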